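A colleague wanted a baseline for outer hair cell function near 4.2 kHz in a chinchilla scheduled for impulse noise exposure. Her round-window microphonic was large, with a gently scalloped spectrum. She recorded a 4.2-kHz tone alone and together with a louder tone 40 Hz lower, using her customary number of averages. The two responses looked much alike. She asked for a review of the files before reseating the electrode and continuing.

Such recordings arise because the electrode adds hair cell currents according to their phases. Her second tone suppressed cells at the probe's traveling-wave peak, whose currents already mostly cancel. Their net contribution should be around 18 dB below the full microphonic (CM), which is still enough to scallop the spectrum by 2 dB. The electrode may be perfectly sound.

She should keep the suppressor at 4.2 kHz, since it determines the place tested, and lower the probe to 2 kHz. Those cells will then respond nearly in phase, yielding a signal only about 8 dB down. Raising the suppressor to 8.8 kHz instead would also enlarge the signal, but would test the 8.8-kHz place.

With separate speakers delivering a 30 dB SPL probe and a 55 dB SPL suppressor, she should compute CM(probe) − CM(probe + suppressor) from complex probe-frequency amplitudes. Matching her usual signal-to-noise ratio will take about 13 times her customary averages per condition, rather than 125. Before exposure, this residual should stand 6 dB above noise, estimated from half the difference between repeats.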